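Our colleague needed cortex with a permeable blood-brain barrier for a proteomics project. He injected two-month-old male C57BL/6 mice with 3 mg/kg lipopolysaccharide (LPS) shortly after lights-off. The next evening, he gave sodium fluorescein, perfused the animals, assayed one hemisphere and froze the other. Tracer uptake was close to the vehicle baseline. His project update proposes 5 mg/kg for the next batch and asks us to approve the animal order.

Review: Verifying leak in each brain is sensible, but the proposed increase is a poor remedy. By the time a single dose is large enough to cause leak, around 5 mg/kg, it can also be lethal. His protein profiles would then describe only the animals that withstood it.

He should amend the protocol to use 2 mg/kg intraperitoneally, one hour after lights-off, followed by an identical injection a day later. The fluorescein assay should begin 24 hours after that second injection. Repeating the smaller dose generally makes leak reproducible while rarely causing death. He should retain the 12-hour light/dark cycle, use one lot of O55:B5 LPS, inject controls on both nights, and monitor weight and humane endpoints.

We recommend ordering only a small batch until he has confirmed survival and increased serum-normalized uptake here. The dose choice rests on little evidence, and experience elsewhere is inconsistent. Any resulting proteome should be described as accompanying small-molecule leak, since this model may not represent bacterial sepsis.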